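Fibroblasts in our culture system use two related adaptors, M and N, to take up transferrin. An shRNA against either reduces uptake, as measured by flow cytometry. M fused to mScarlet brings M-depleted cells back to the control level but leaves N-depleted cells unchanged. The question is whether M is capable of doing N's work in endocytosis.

Repeat the rescue of N-depleted cells with untagged M. A simple illustrative model shows why.

Let c be the amount of M expressed and f the fraction of activity that survives tagging. Suppose full rescue requires activity T(M) after M depletion and T(N) after N depletion. At equal expression, your observations give:

T(M) ≤ f × c < T(N).

You want to know whether c ≥ T(N). Since f is unknown, the inequality cannot tell you. Full self-rescue does not establish f = 1, because any activity above T(M) looks normal. Removing the tag sets f to 1 by definition.

Therefore express shRNA-resistant, untagged M or N in each knockdown, gating on a separately translated fluorescent marker. Include the fusion, unrescued cells and undepleted controls, and compare c by immunoblot. Restored uptake with untagged M demonstrates substitution at that dose. Failure despite adequate expression and self-rescue, with N succeeding, supports an N-specific role in uptake.

There is too little evidence to say how often tags hide substitution, so let the paired constructs decide your case.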